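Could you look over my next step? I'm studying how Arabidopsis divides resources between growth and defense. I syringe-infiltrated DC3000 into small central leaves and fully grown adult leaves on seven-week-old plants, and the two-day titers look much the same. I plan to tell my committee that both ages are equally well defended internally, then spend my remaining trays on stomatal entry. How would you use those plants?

Use them to repeat the infiltration with an existing coronatine-deficient mutant beside its DC3000 parent. Coronatine acts inside the leaf as well as at stomata, activating jasmonate signaling and weakening salicylic acid defenses. That is the likely, though unproven, reason why wild type can grow equally well in leaves that differ in resistance.

Take both ages from the same plants, beyond leaf ten, and make sure the young leaves are still dividing over most of their area. Deliver each strain at OD600 0.0002 in 10 mM MgCl₂ and confirm equal starting counts. At 48 hours, plate eight samples per age and strain, each containing four discs from separate leaves. Do this in three independent experiments.

Subtract mature from young mean log₁₀ CFU/cm² for each strain, attach confidence intervals, and test the age × strain interaction. Give the mutant priority. If it alone grows better in young leaves, mature leaves have protection that wild type defeats.

Not every lab sees this pattern, so check it on one tray first. For now, tell your committee only that DC3000 grew similarly.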